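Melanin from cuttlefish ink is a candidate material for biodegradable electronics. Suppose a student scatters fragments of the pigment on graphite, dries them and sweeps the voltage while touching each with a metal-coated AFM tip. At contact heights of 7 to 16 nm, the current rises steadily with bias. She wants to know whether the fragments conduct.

These slopes alone cannot tell her, because leakage can reach roughly 20 nm, far beyond tunnelling range. Laboratories report mixed limits, some much lower, so each must check its own. Measure insulating and conducting particles, such as vaterite and gold, using the same substrate, tip type and settings. Plot the near-zero slope dI/dV against the tip's contact height above the substrate. Credit the melanin only above the height where the insulator drops to noise while the conductor remains high. Lower points are inconclusive and call for thicker, continuous pieces.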